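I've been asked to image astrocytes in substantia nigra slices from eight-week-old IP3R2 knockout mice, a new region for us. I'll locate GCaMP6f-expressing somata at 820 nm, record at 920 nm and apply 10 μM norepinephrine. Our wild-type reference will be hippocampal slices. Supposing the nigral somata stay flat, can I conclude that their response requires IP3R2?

Missing indicator wouldn't explain it, since I'll have seen expression at a calcium-independent wavelength. But my reference comes from a different tissue. A deletion can only abolish a response that was there, and both responsiveness and dependence on a given gene vary between tissues.

Hippocampus would vouch for my drug and microscope, yet I could still credit the deletion with a silence that normal nigral cells share. Next door, in the ventral tegmental area (VTA), labs disagree for unknown reasons: 10 μM can recruit nearly every wild-type soma, while some preparations seem indifferent to 40 μM. Nor is knockout silence assured. On limited evidence, about nine in ten VTA knockout somata can respond, with a plateau a third the height of wild-type oscillations.

For nigra these are only suspicions, so I'll run wild-type nigral slices first. If they stay flat while hippocampus responds, flat knockouts tell me nothing about IP3R2. If they respond, I'll compare genotypes by peak, area and shape over the minute after onset, using a fixed pre-drug baseline.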